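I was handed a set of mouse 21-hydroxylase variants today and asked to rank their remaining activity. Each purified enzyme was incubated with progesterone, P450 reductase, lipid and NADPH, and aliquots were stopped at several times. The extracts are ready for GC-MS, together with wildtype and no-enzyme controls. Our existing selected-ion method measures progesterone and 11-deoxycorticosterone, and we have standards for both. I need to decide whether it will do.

My first question is whether anything could turn the steroid into compounds that this method ignores. That would matter with urine from deficient mice. The animal reduces and repeatedly hydroxylates its surplus progesterone, so I would run full scans for tetrahydroprogesterone with three extra hydroxyls, a compound that human pathways would not lead me to expect.

These tubes contain purified enzyme, though. Its mouse origin brings none of the animal's downstream metabolism with it. The reaction I need to follow is simply progesterone becoming 11-deoxycorticosterone, and our method covers both.

I will calibrate with the two standards, correct for internal standard recovery and subtract any signal in the no-enzyme controls. Then I will plot product against time and take the slope over the early, linear portion. Dividing by the amount of enzyme gives a specific activity, which I can express as a percentage of wildtype under the same conditions. Any variant without measurable product will be reported as below the detection limit. I can queue the extracts on the existing method.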